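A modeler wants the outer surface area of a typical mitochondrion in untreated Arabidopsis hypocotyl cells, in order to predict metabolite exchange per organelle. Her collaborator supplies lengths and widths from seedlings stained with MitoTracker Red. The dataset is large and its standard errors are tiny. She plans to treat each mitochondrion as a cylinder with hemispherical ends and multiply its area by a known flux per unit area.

All these dimensions come from stained cells, whereas the model describes undisturbed ones. MitoTracker Red can make Arabidopsis mitochondria appear longer and larger than protein reporters do.

For total length L and width W, the assumed shape has area A = πWL. Write a measured length as:

Measured length = L × b × c + noise

Here b represents physical change from staining, and c represents distortion of the dye outline. Averaging shrinks the noise but leaves b × c intact. Even with correct widths, area and predicted exchange are therefore multiplied by b × c, however small the standard errors.

Omitting the dye removes both factors. She should take L and W from unstained seedlings stably expressing a mitochondrial fluorescent protein, matching cell layer and lighting, and confirm them with a differently targeted reporter.

To estimate b, measure stained and mock-stained reporter seedlings identically in the reporter channel. Divide the stained group's mean of seedling medians by the mock group's, and estimate an interval across seedlings. To estimate c, divide dye length by reporter length within stained cells. Finding c = 1 says nothing about b. Existing evidence is too thin to supply either factor in advance.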